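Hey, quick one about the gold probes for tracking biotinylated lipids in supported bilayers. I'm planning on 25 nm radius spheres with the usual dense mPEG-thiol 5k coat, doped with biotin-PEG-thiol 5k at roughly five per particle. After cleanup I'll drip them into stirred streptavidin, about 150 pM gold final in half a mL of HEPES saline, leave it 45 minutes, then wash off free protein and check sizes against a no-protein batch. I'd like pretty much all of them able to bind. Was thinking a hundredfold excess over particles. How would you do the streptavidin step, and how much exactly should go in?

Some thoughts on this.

Half a millilitre of 150 pM gold contains 75 fmol of particles, so a hundredfold excess is 7.5 pmol of streptavidin, or 15 nM. That is twenty tetramers per biotin. If five biotins per particle are really incorporated at random, fewer than one percent of particles have none, so the doping is adequate. Dense PEG should also prevent aggregation in saline.

The remaining issue is speed. Freely exposed biotin would be occupied within minutes at 15 nM. Here, however, its tether is no longer than the surrounding mPEG, so it can spend much of its time within a brush that excludes protein. If that lowered the association constant to an illustrative ten thousand per molar per second, only a third of the sites would fill in 45 minutes, leaving nearly a fifth of the particles without streptavidin. Meanwhile, unfilled biotins could bind streptavidin on other particles and form dimers. Dripping gold into protein avoids local shortages, but cannot speed up intrinsically slow capping.

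The size of this slowdown is uncertain, but more protein cheaply reduces both risks. At 1.5 µM, even that slow rate gives a half time under a minute, and free streptavidin overwhelmingly outcompetes bridging. The cost is extra washing, since leftover protein would block the biotinylated lipids.

The safer choice is therefore about a ten thousandfold excess, which is 0.75 nmol, or 40 µg of streptavidin. Put 40 µL of a 1 mg/mL stock into 360 µL of HEPES saline, drip in 100 µL of 750 pM gold while stirring, and leave it for 45 minutes. Wash five times at roughly thirtyfold dilution each to bring free protein below a picomolar, then run the planned size comparison. Nearly all particles should then be able to bind.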